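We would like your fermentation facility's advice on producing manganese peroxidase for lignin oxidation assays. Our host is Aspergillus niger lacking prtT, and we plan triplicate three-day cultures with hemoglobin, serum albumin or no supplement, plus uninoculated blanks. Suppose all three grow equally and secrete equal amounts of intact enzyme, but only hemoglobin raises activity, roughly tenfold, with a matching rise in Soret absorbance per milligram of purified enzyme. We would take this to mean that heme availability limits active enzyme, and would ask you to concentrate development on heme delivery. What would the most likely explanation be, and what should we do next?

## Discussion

Hemoglobin brings more than heme to a culture, so I would first ask whether its other properties could produce this result. As a protein, it could feed the fungus or divert proteases from your enzyme. But albumin should do much the same, the prtT deletion already lowers extracellular proteolysis, and you stipulate equal growth and equal intact enzyme. Those explanations have little room left.

Hemoglobin also has peroxidase activity and its own Soret band, so it could mimic both readouts. The uninoculated blanks address its direct contribution to the assay, although they would not reproduce fungal digestion of it. Carryover through purification is conceivable, but hemoglobin or its fragments are poor substitutes for manganese peroxidase in oxidising manganese, and contamination would be unlikely to raise activity and Soret absorbance by the same factor. That match suggests roughly constant activity per bound heme, with more enzyme molecules now carrying it.

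Finally, hemoglobin supplies iron, which could support the fungus's own heme synthesis. Equal growth argues against severe iron starvation without completely excluding this route. Even then, heme supply to the enzyme would remain the limitation, and only the cheapest remedy would change.

The most likely explanation is therefore yours: unsupplemented cultures secrete largely heme-free enzyme, and hemoglobin increases the fraction that is loaded and active. I would be quite confident in that reading, although these data would not show whether loading happens during secretion or afterwards.

We should go ahead with development on heme delivery. I would start with a dose and timing series comparing hemoglobin with hemin, including one arm with an equivalent amount of iron salt, and choose the condition giving the best manganese-dependent activity per milligram of enzyme at an acceptable cost.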